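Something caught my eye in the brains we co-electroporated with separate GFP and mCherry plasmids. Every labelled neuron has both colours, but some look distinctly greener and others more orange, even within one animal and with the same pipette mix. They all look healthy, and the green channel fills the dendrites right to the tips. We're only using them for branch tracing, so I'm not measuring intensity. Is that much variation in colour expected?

Yes, that's expected, and it's no problem for branch tracing. Each neuron gets a limited number of plasmid copies into its nucleus, so the ratio of the two varies by chance even from the same mix. The proteins also mature and turn over at different rates, and your display settings can turn a modest difference into an obvious shift from green to orange. Having both colours in every cell, with healthy morphology and filled tips, means the preparation is working well.

I'd keep the protocol as it is and trace from the green channel alone, viewed in greyscale, where faint branches are easier to see. Set the exposure for the thinnest processes in each cell, even if that saturates the soma, and take a second, shorter exposure if you need its outline. In the most orange cells, glance at the distal tips to make sure green shows everything that red does. Don't worry if you see some bright red puncta, as mCherry tends to collect in lysosomes.

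The variation can even help you. Where two arbors overlap, switch the merge back on, because hue is usually fairly consistent along one neuron and can help you assign a branch at a crossing. You'd only need a single construct with a 2A linker if you later wanted a more uniform ratio.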